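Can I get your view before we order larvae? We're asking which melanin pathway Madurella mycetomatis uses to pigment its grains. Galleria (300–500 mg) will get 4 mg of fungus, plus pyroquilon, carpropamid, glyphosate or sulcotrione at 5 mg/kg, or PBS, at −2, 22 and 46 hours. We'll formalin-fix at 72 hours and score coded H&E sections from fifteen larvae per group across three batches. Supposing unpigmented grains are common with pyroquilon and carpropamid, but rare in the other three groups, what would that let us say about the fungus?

It would support the conclusion that M. mycetomatis pigments its grains in larvae mainly through the DHN-melanin pathway.

Pyroquilon inhibits the hydroxynaphthalene reductases and carpropamid inhibits scytalone dehydratase, so two chemically different compounds acting at separate steps would be giving the same phenotype. The larva's own melanin is made by phenoloxidase and uses neither enzyme, making a host effect unlikely. Coded scoring across three batches, with pale grains rare after PBS, also argues against scoring bias or normal variation.

Glyphosate and sulcotrione probe DOPA-melanin and pyomelanin, respectively. Their lack of effect fits DHN-melanin being the main pigment, though it would not exclude smaller contributions from those routes.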